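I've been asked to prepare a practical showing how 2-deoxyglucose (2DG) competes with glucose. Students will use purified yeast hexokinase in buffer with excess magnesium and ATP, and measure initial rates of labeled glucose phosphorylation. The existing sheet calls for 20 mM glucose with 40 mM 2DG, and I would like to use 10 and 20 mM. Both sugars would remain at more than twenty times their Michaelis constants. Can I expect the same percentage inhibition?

Scaling down at a fixed ratio would worry me if I were treating neurons. In low-density mouse hippocampal cultures, 1:2 mixtures kill more cells as both concentrations drop, for reasons nobody has established. There I would have to validate survival for the particular pair.

But these tubes hold purified enzyme, saturated with sugar in either recipe. Nothing has to stay alive, and all I'm asking is how two substrates share an active site. The ratio is the right guide.

With G for glucose concentration, D for 2DG concentration, and Kg and Kd for their Michaelis constants, the rate of glucose phosphorylation is:

v = Vmax × (G/Kg) / (1 + G/Kg + D/Kd).

At saturation the 1 is negligible, and the rate without 2DG is close to Vmax. The fraction of activity remaining is then approximately:

1 / [1 + (D/G) × (Kg/Kd)].

The concentrations enter only as D/G, so halving both leaves the answer essentially unchanged. My steps are the usual ones.

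1. I'll prepare reactions with 10 mM glucose and 20 mM 2DG, reference reactions with 10 mM glucose alone, and blanks without enzyme.
2. I'll keep enzyme, ATP, magnesium, pH, temperature and the specific activity of the label the same throughout.
3. Students will start the reactions with enzyme and stop samples at several early times, before much sugar or ATP is consumed.
4. They will separate labeled product from free glucose, subtract the blank, and fit the linear part of each time course.
5. They will calculate percentage inhibition as 100 × (1 − rate with 2DG / rate without it), averaging over replicates.

I expect practically the same inhibition from either recipe, so I'll put 10 and 20 mM on the sheet.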